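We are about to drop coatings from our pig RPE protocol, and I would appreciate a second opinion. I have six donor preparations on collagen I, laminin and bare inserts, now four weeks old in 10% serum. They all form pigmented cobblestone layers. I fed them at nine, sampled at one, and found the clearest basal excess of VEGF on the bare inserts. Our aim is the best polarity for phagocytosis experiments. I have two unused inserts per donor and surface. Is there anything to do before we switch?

Rank the surfaces by bestrophin-1 (BEST1) localization before changing anything. Your collection lasted four hours, when VEGF can look evenly split or apically biased on coatings even though the cells are correctly polarized. The reason remains uncertain, but you could be discarding a good surface.

Give the remaining membranes 30 minutes in 4% paraformaldehyde and set aside a strip of each. Cryoprotect the rest in 10% and then 20% sucrose, 30 minutes apiece, followed by 30% overnight at 4 °C. Embed them, prepare 10 µm frozen cross-sections, label BEST1 and nuclei, and photograph at roughly 63×.

Score each insert as (basolateral summed intensity/signal area) ÷ (apical summed intensity/signal area), expecting more than one in polarized cells. Average each pair of inserts, then compare means across donors. Where donor variation swamps the differences, decide on resistance, cell shape and how often cultures succeed.

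Stain the strips for ZO-1 and actin to confirm continuous junctions, actin rings and few mesenchymal cells. Report your VEGF values alongside, but follow BEST1 if they disagree.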